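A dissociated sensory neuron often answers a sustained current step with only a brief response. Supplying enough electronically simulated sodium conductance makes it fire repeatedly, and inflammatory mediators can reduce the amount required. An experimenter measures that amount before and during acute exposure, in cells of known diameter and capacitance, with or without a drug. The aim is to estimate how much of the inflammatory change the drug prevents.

The usual approach selects small neurons as likely nociceptors, but it overlooks how little their threshold can move.

Define g* as the minimum added conductance, per unit capacitance, that produces more than three spikes at rheobase. Rheobase can change with conductance and mediators, so it must be remeasured, always from −65 mV, to keep that definition intact.

Let a cell start at g* = b and finish at e. Its signal is Δ = b − e. Mediators bring both size classes to a similar e, so the difference in signal comes mainly from b. Small cells have b close to e. Cells above 30 µm start higher and lose about half their threshold.

A drug blocking a fraction f separates the groups by fΔ. For 80% power at the 5% level, each group therefore needs n ≈ 16 × (SD/(fΔ))², where SD describes the scatter of Δ. At equal scatter, a quarter of the signal demands sixteen times the cells. Hence, choose larger, transiently spiking neurons, provided they carry the drug's target.

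Because e can be zero, log(e/b) can be undefined. Retain those cells and compare Δ, adjusting for b.

The shared endpoint rests on limited observations and may not hold in chronic injury, so verify it with a vehicle pilot.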